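PIR3.5 is meant to show how much cell death the kinase inhibitor IPA-3 would cause without hitting its target. In many leukaemia lines this inactive relative is only mildly toxic, but in HL-60 cells it can outkill the inhibitor, and nobody knows why. A control's innocence has to be established in each cell type.

We ask users of our cytokine service to bear this in mind in cases like the following.

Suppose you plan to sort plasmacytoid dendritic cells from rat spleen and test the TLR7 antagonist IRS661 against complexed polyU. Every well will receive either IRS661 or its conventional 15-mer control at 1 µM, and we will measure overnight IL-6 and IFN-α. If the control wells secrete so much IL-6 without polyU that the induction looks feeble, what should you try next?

Those "resting" wells have been treated too, and a baseline treatment that provokes the measured response leaves less of it to detect. As with PIR3.5, the apparent background may be the control's own work. You could discard healthy preparations as preactivated, or credit IRS661 with removing cytokine that its wells never made.

In mouse marrow-derived cells, the 15-mer at 1 µM can induce both cytokines alone and increase polyU-driven IL-6, while seeming neutral on agonist-driven IFN-α. Endotoxin-free material does it too. That evidence is limited, and for rat cells it is only a suspicion.

To settle it, compare vehicle, the 15-mer, IRS661 and a scramble of IRS661, with all oligos at 1 µM. The scramble should retain length, composition and backbone but lack the inhibitory motif, CpGs and guanine runs. Submit supernatants from medium-only, reagent-only and polyU wells for both assays. Adopt the scramble if it tracks vehicle throughout, neither above nor below.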